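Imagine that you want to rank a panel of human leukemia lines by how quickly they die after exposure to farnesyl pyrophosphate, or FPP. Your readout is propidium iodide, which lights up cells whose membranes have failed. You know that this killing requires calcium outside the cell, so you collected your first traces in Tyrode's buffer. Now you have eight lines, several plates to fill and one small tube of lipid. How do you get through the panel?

Most of us would put a required ingredient in from the beginning. But FPP can precipitate in a calcium-containing buffer, and lipid that has fallen out of solution probably does little to your cells. So let the cells meet the FPP before they meet the calcium.

Wash them twice in calcium-free PBS, suspend them in plain saline with the dye, and measure a baseline. Add FPP and wait ten minutes, the same for every well. The signal should stay flat. Now add calcium chloride to two millimolar. That is your time zero. Read for an hour and divide by the baseline.

What does this buy you? For mouse P815 cells, think of roughly ten micrograms per milliliter instead of thirty to sixty. Your human lines will each need a closely spaced titration. The two buffers also differ in more than calcium, so test both orders in a single buffer before crediting the timing. And remember that your ranking describes this assay. To ask about potency in tissue, you would leave calcium in throughout.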